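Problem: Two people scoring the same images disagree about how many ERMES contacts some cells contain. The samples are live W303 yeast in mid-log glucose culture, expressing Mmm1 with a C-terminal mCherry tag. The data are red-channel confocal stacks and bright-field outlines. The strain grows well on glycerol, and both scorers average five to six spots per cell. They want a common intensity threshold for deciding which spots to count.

Cause: A threshold may reconcile the scorers, but intensity has not been shown to identify contacts. Expect about 25% of cells with this kind of Mmm1 fusion to contain foci separate from mitochondria and from the other ERMES subunits. The ER-anchored protein can cluster this way while growth and averages appear normal.

Remedy:

1. Switch to Mdm12 or Mdm34, tagged C-terminally at its own locus.
2. Co-image a mitochondrial matrix marker through the full cell depth, using 0.2–0.3 µm intervals.
3. Score spots on or beside mitochondria, slice by slice. Give both scorers one distance limit, derived from spots containing two subunits.
4. If Mmm1 must stay, apply this test to every spot, preferably with a partner subunit as confirmation. State the percentages of spots removed and cells affected. Call the red-only results Mmm1 foci.

Verification: The mean may barely change, since one stray per affected cell adds only about 5%. The main gain is correct identification of individual spots. Evidence for the stray frequency is limited, so count it in your own cultures.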